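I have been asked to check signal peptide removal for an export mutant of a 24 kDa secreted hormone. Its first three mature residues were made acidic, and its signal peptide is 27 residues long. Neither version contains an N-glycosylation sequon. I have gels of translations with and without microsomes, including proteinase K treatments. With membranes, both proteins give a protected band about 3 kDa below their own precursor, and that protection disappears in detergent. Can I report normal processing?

An N-glycan adds roughly 2–3 kDa on a gel, about as much as a signal peptide, so the two can be confused. That matters when acidic residues are placed between a cleavage site and a closely following sequon. Such a mutant can be cleaved normally yet miss its glycan, running below a wild type that is glycosylated despite its adjacent receptor-binding motif. Findings vary among mutants and laboratories, so anyone with that layout should check with asparagine-to-glutamine standards and Endo H.

My hormone has no sequon, however. There is no N-glycan to lose and no acceptor to mutate, so I can use the ordinary comparison of precursor and product.

The expected decrease is 27 residues times 0.11 kDa, or about 3 kDa, which fits both proteins. Measuring each against its own precursor also limits confusion from the added charge. The smaller bands appear with membranes and resist protease until detergent is added, which places them in the lumen. I will report that both proteins are translocated and cleaved, with no processing defect visible at this resolution.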